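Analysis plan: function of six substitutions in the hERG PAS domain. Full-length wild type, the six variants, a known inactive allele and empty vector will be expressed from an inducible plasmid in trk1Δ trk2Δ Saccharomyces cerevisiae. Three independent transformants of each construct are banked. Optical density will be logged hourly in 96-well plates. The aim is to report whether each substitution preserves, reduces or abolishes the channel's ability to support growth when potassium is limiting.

Growth in these wells reflects background potassium entry plus a modest contribution from hERG. At the customary 1 mM KCl or less, the sum is too small even for wild type. At 100 mM, background entry suffices. Alleles can differ informatively only just under the host's growth threshold, provisionally at 5–10 mM. Because findings vary among laboratories, we will verify this range first.

**Calibration.** Wild type and vector will be pregrown at 100 mM, washed, and inoculated at OD 0.05 into inducing assay medium buffered to pH 6.0 without potassium. They will be monitored for five days at room temperature with 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. Rate is defined as the slope of ln(blank-corrected OD) over time.

**Decision rule.** We will fix the concentration that reproducibly maximises wild-type minus vector rate with negligible vector growth. Without such separation, no variant will be classified.

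**Scoring.** Variants will be compared with both controls. The inactive allele must resemble vector, and poor growth at 100 mM will be flagged as possible toxicity or poor culture health.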